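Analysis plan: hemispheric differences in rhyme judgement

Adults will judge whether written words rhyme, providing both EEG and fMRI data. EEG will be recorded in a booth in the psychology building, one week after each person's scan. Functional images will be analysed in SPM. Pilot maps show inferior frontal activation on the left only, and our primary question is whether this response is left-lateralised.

A one-sided map can mislead when EEG equipment is worn during scanning, because local darkening can push cortex below SPM's intensity cutoff and leave it untested. Our EEG takes place a week later in another building, so the cap and cables cannot affect the images. We will therefore use the standard pipeline with default masking and no voxelwise intensity correction.

Images will be realigned, coregistered, normalised and smoothed. Each first-level model will include rhyme and control conditions together with motion parameters. Rhyme-minus-control contrasts will enter a one-sample group test, with family-wise error controlled at 0.05. Routine quality control will cover movement, registration and brain coverage.

For the primary question, we will define mirrored inferior frontal regions independently of our results. We will extract each participant's mean contrast from both and compare them with a paired t-test, since significance on one side alone does not establish a difference. We will report the left-minus-right estimate with its confidence interval and interpret a reliably positive difference as left lateralisation.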